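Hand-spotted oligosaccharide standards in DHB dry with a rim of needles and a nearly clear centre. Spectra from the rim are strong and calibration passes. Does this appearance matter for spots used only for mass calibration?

No, that appearance is normal for DHB, and with strong spectra and a passing calibration you can carry on using those spots. As a droplet dries, liquid flows towards its edge and the matrix crystallises there as needles, leaving little in the middle. The unevenness matters when you compare intensities, but calibration depends on peak positions.

Keep acquiring from the rim, summing a few hundred to a thousand shots over several positions. Set the laser only a little above the threshold for good signal, since saturated or broadened peaks give poorer centroids. Choose the finer needles over the thickest clumps, because differences in crystal height can shift masses slightly on an axial TOF. For the same reason, put the standards close to your samples on the same plate or slide, and make sure they bracket your mass range.

Neutral oligosaccharides appear mainly as sodium adducts, with potassium adducts about 16 Da higher, so use the matching reference masses. For an independent check, apply the calibration to a neighbouring standard spot and confirm that it reads within your usual tolerance.

The only reason to change the preparation would be automated acquisition that keeps firing into the empty centre. In that case, set the firing pattern to follow the edge, or redissolve the dried spot with about 0.2 to 0.5 µL of ethanol, which dries quickly into a finer, more even layer.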